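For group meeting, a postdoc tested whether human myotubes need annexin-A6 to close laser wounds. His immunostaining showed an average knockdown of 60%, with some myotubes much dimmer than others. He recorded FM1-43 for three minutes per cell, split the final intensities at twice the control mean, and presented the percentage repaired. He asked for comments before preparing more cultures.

The uneven residual annexin matters here. Partly depleted myotubes can give indeterminate traces about half the time, and his cutoff turns those into guesses. He should map targets on a gridded dish, relocate them an hour after wounding, and compare the fraction of all wounded cells lost with that in scrambled controls. The new cultures should receive shRNA after differentiation begins, since depleted myoblasts may not fuse. Because reports from other labs are mixed, he should confirm that uninjured neighbors remain and that attached cells are viable.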